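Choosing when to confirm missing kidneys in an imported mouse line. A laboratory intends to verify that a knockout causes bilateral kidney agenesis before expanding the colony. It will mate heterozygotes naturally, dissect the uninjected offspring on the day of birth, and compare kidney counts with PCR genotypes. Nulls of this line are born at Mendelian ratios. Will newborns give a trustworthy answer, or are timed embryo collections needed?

Newborns will give a trustworthy answer. Scoring at birth misleads when the embryos with one outcome disappear during gestation. This happens in Osr1-null mice injected with rat stem cells, where kidneys develop only above about 30–40% tail chimerism and embryos with abundant rat cells do not last beyond E14.5. Such experiments call for early dissection, with kidney number read against donor contribution.

Here there are no donor cells, and nulls reach birth in their expected proportion. No class of embryo is being removed before scoring, so the ordinary procedure applies.

1. Set up enough heterozygous matings to obtain nulls from several litters, expecting about a quarter of the pups to be homozygous.
2. Check cages frequently around delivery. Pups without kidneys die soon after birth and may be eaten, so collect promptly and include any found dead.
3. Euthanise the pups by the approved method, number them, and take a tissue sample from each for PCR.
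4. Open the abdomen without knowing the genotype and record zero, one or two kidneys. Identify the adrenal glands separately so that they are not mistaken for small kidneys, and note the ureters and bladder.
5. Fix and section any doubtful remnant to distinguish a rudimentary kidney from complete absence.
6. Tabulate kidney number by genotype, using wild-type and heterozygous littermates for comparison. Report genotype totals and the proportion of nulls lacking both kidneys.
7. If a pup's anatomy and genotype disagree, repeat the PCR from fresh tissue before attributing the result to incomplete penetrance.

Timed collections, flow cytometry and kidney culture would use extra animals and effort without improving this confirmation. Score the litters on the day of birth, and expand the colony if the nulls consistently lack both kidneys.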